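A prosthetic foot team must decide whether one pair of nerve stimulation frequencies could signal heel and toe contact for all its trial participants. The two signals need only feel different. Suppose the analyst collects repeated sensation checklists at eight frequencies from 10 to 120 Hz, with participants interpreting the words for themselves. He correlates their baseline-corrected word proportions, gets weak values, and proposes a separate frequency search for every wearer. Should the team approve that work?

These correlations cannot justify it. People describe the same electrical stimulus with different words while largely agreeing on which stimuli differ, and baseline correction cannot align changes recorded under different words.

Within each participant, he should take every frequency pair, sum the squared differences in word proportions, and take the square root. He should then correlate those 28 distances across participants. High correlations would support coarse agreement on where the sensation changes. If they are high, the team should take forward a pair that lies far apart for every wearer.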